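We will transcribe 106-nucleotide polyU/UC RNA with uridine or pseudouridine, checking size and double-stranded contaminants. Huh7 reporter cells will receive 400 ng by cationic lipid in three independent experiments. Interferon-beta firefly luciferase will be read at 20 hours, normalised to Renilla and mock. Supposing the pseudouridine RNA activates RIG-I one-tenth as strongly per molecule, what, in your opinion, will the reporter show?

I first wonder whether faster loss of the modified RNA could exaggerate the difference. It would need to be substantially less abundant during the hours when signalling starts. Pseudouridine generally leaves RNA at least as stable, and both transcripts have the same length and lipid protection, so I see little reason to expect that.

Saturation is the other possibility. I estimate that 400 ng is roughly 12 pmol, a generous dose, and a response near its ceiling would narrow the gap. To erase it, though, even a tenth of the effective stimulus would have to saturate the cells. Only a small fraction of lipid-delivered RNA reaches the cytosol, and Huh7 cells have modest basal RIG-I, so some compression seems more plausible than equal signals. A short dilution series would show how much occurs.

I expect strong induction with the uridine RNA and a markedly lower signal with the pseudouridine RNA. Equal masses give equal molecule numbers because the two nucleosides are isomers. My rough estimate is a severalfold to tenfold reduction in induction above mock, although the reporter need not reproduce the per-molecule ratio exactly.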